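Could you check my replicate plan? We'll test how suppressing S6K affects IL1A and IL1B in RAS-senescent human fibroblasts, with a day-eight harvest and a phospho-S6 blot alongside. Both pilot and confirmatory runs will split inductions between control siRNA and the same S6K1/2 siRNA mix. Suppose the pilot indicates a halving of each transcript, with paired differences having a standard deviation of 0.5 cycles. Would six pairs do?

You're projecting an effect from one experiment onto another, so I checked whether the means of suppression changes between them. If it does, a shared target and a responsive marker can't guarantee a similar result. That is the trouble with moving from knockdown to LY2584702 in these cells. The compound blocks S6 phosphorylation but barely lowers the two transcripts, although depleting either kinase lowers cytokines with little effect on phospho-S6.

You make no such move. The siRNAs, cells and endpoints stay the same, so the pilot estimates the very effect you mean to confirm. A halving is one cycle, and 9.5(0.5/1)² + 3 comes to about 5.4 pairs for 80% power at two-sided α = 0.025 per gene. Go ahead with six independent inductions.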